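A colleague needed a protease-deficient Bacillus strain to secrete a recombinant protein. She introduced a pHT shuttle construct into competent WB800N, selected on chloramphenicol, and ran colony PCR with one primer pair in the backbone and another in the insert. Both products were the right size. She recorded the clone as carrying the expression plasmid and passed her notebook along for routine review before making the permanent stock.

The record claims more than these tests show. The WB800N chromosome already holds pBR322-derived DNA, including bla, the ColE1 origin, part of tetA, and cat disrupted by neo. Backbone primers in those regions need no transformation to give a product. The same homology lets the vector integrate, so a clone can be resistant and insert-positive without free plasmid. How often this happens has not been established, but it could reduce expression.

Before stocking anything, she should restreak several colonies and process untransformed cells in parallel. Vector-insert junction PCR and a neomycin patch are useful screens, with neomycin sensitivity pointing to replacement at cat. Neither can exclude integration.

Approval should rest on a miniprep made after 30 minutes in 1 mg/mL lysozyme at 37 °C. Uncut DNA must show free plasmid, and a digest must reproduce the original construct's full pattern. The host lanes must show neither. She should freeze only those clones and check them again after expression. For future constructs, a host without vector remnants, such as KO7, would avoid this ambiguity.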